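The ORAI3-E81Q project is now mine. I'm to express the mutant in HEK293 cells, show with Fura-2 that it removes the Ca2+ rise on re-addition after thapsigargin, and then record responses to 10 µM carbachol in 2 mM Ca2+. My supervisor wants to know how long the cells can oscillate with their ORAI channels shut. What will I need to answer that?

Above all, I must put a zero-entry control in the carbachol recordings. I'll follow mutant and vector cells for 15 minutes, with and without 5 µM Gd3+, a working reference if not a proven best one.

Re-addition can't certify shut channels, because pore mutants flatten it while HEK293 cells go on oscillating. The outcome also varies by cell: ORAI1-E106Q leaves HEK293 spikes but largely silences HSG salivary cells.

Provided all groups spike initially, I'll accept complete block only if mutants run down like Gd3+-treated vector cells. If Gd3+ removes further late spikes, I'll report partial block.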